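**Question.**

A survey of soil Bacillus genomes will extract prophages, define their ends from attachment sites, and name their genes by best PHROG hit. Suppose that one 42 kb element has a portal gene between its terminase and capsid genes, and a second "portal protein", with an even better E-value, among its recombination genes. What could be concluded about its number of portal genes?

**Model answer.** The second assignment gives a normally single role to an extra gene, solely on a borrowed description. Similarity statistics establish which group something belongs to. They cannot establish that the group was correctly named, so a better score does not make a truer description.

The element would therefore have two members of families called portal, but possibly only one portal. Counting both could invent a duplication and hide another function. Position alone cannot decide this, because phage genomes are mosaic.

Kuttervirus shows what sufficient evidence looks like. Its phrog_800 protein, "terminase small subunit" in the September 2021 release, is probably a deoxynucleoside kinase: the usual terminase pair lies far away, the neighbours handle nucleotides, and the structural matches are kinases.

Provisionally accept the portal in the head module. Compare both profiles with pdb70, considering hits above 80% probability and below an E-value of 1e-3, and inspect coverage. If the extra protein matches a different structure that fits its neighbours' pathway, override its label regardless of the family score, and document the change. If the evidence conflicts, list its function as uncertain.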